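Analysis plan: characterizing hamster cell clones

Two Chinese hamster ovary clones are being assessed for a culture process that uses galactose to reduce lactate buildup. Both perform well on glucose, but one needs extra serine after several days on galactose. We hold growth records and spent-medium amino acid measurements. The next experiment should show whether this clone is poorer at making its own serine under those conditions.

Tracing would normally begin with a switch to labeled galactose or glutamine medium. However, the exchange perturbs the cells, galactose is slow to enter glycolysis, and glutamine leaves 3-phosphoglycerate (3-PG) mostly unlabeled.

We will therefore maintain both clones on ordinary galactose until their difference emerges, then dose the undisturbed cultures with a small volume of [U-¹³C₆]glucose. A pilot will set the minimum dose giving good 3-PG labeling. Separate cultures, three per clone and time, will be quenched 10 and 30 minutes later. Keeping exposure this short is essential, because prolonged glucose could remove the difference under study.

The endpoint for 3-PG, phosphoserine and serine is the natural-abundance-corrected M+3 signal divided by the summed M+0 to M+3 signals. Well-matched, substantial 3-PG labeling with reduced product labeling will implicate the serine pathway. If 3-PG differs, we will normalize to it approximately.

The readout describes how added glucose is routed and cannot identify the usual carbon source. Since supporting evidence is slim, we will cross-check against pool sizes in undosed cultures.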